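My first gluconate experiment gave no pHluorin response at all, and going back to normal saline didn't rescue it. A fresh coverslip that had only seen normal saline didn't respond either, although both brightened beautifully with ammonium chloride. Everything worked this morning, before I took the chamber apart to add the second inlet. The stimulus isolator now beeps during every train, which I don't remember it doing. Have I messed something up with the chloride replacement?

Your chloride replacement is very unlikely to be the problem, since the coverslip that never saw gluconate failed too. The beep most likely means the isolator cannot deliver its set current because the circuit was broken during reassembly. The ammonium response shows that the reporter is fine.

With the output switched off, check these in order:

1. Look for a loose lead or broken electrode joint. Test continuity from each plug to its platinum wire, expecting a few ohms at most, and wiggle the lead to reveal intermittent breaks. Reseat or replace whatever fails.
2. Make sure both wires are submerged. The new inlet may have displaced one or changed the bath level, so reposition them, clear bubbles and raise the suction outlet if needed.
3. Clean off any sealing grease, which insulates the wires.
4. Charge or replace the isolator battery.

If nothing is obvious, run a train at 1 mA through a 1 kilohm resistor across the output. Continued beeping points to the isolator, so borrow another, while silence points to the leads or chamber.

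Keep this morning's current setting for the cells, since turning it up could damage them when contact returns. Once you have a response in normal saline, try gluconate again. It conducts less well, so beeping only in gluconate would suggest you have reached the isolator's voltage limit.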